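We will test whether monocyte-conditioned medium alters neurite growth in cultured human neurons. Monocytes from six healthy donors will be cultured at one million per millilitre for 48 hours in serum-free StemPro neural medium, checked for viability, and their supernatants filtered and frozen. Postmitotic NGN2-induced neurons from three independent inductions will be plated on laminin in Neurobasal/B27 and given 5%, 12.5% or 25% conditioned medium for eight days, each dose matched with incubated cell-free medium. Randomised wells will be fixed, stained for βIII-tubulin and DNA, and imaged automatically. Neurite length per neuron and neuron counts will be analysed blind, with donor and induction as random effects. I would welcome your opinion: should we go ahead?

Transferring conditioned medium assumes that the producing cells tolerate the medium and that the recipients' response can be separated from the effect of the medium itself. StemPro neural medium was not designed for monocytes, which can die without serum and release their contents. However, conditioning lasts only 48 hours, viability is checked and filtration removes cells and larger debris. Their secretions may differ from those in the body, but the question concerns medium conditioned in culture. Omitting serum also avoids its strong effects on neurites.

On the receiving side, StemPro dilutes the Neurobasal/B27 and may bring growth factors with it. Matching every dose with incubated cell-free medium accounts for both, as well as spontaneous decay during incubation. Such factors could alter the proliferation and differentiation of progenitors, confusing a neurite measurement, but these neurons are already postmitotic.

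The cell-free control does not reproduce nutrient consumption by monocytes. Even so, these cells scarcely divide, their density is ordinary, and at least three quarters of each well's medium remains Neurobasal/B27. Starvation or acidification is therefore unlikely to dominate, particularly at the lower doses.

The readout requires identifiable cell bodies and traceable processes. NGN2 neurons can cluster and their neurites will cross by eight days, but total length divided by neuron number does not require each process to be assigned to its own cell. Laminin supports outgrowth, βIII-tubulin labels these young neurites well, and the accompanying counts should reveal whether a length change comes with neuronal loss. Donor and induction differences are both represented in the design.

No specific risk remains large enough to justify a change. It is reasonable to be fairly confident that the experiment will show whether this conditioned medium appreciably alters neurite growth, and it should go ahead as planned.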